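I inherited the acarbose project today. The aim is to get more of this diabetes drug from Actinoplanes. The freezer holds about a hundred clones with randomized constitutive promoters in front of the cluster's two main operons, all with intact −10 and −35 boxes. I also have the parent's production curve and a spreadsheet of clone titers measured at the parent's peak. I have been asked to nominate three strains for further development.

I could sort the spreadsheet and be finished, but that assumes the clones keep the parent's schedule. Their promoters have changed, and "constitutive" doesn't tell me when they become active. In Streptomyces, ermEp1 replacements can push production back about half a day and stretch it out for days. That rests on little evidence, and I have another genus, so I'll allow for a delay and measure it.

First, I need to check that the host tolerates the titers we want, then rescreen the whole library late. About 90 h is a starting point, though I'll go later if our parent is still producing then. I shouldn't be surprised by many blanks and few winners.

Second comes the work most likely to change my nominations. I'll grow a generous shortlist and the parent in triplicate, sampling every 12 h for at least 96 h, with extra points between 12 and 30 h. Each sample needs dry biomass, acarbose and its related compounds, since later production might shift the mixture. I'll state onset as lying between the last negative and first positive samples. Anything still rising stays on the shaker until it plateaus, and each strain gets its own harvest time.

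Third, I want to separate timing from strength. I'll fuse each native and shortlisted promoter to a reporter in this host and medium, and sample at matching times. Specific activity is (sample activity − promoterless activity) / dry biomass. I'll measure cluster RNA too, because late product alone wouldn't prove late transcription.

Fourth, I need to check balance. Driving both operons hard might favor a minor congener while lowering the total, so a strong promoter beside a near-native one deserves attention. Single replacements will show whether both changes are needed.

Then I'll nominate the three with the most acarbose at their own best harvests, and write those times beside their names.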